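How often does a construct work in every cell it is meant for? I've been reading about gene deletion by CD4-Cre in mice. A few CD8 T cells escape and switch off the deleting enzyme. If the mutants dwindle, these intact cells multiply and get mistaken for them.

Plasmid mixtures fall short too. Among cultured cells given three or more, many express one without detectably expressing the rest, for no known reason, so one marker overstates complete expression. Both mistakes come from presuming coverage without scoring it.

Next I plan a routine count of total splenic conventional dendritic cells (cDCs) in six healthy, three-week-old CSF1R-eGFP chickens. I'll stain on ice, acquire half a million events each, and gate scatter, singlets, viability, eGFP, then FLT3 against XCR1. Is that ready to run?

My fourth gate makes the same presumption, and any exceptions will be silently misclassified. Unlabelled cDCs are my equivalent of the undeleted T cells or the partial expressers. Because I'd discard them, I would report too few cDCs.

In these birds, about one splenic cDC in five is eGFP-negative or low while displaying the usual amount of CSF1R. The cause is unknown and the estimate is rough, so I shouldn't simply scale up. Before running, I'll move eGFP to the end and count the FLT3-high XCR1-positive cluster from all live singlets. It should contain a nongreen minority. If it doesn't, I'll look for an inherited eGFP gate or acquisition threshold.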